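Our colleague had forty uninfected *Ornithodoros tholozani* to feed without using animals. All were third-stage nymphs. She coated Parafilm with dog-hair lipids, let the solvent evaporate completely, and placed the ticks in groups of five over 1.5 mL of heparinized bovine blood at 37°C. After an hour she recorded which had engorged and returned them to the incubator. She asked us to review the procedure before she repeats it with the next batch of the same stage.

Her procedure is appropriate. Membrane feeding becomes a problem in this species at the larval stage, when the ticks appear too small to attach. Larvae are therefore immersed in blood overnight at 35°C, then washed, dried and housed singly. Her ticks, however, are third-stage nymphs, which can feed through Parafilm, so there is no reason to immerse them. An hour on a coated membrane over warm blood is the usual meal for them. She should feed the next batch the same way and keep recording engorgement.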